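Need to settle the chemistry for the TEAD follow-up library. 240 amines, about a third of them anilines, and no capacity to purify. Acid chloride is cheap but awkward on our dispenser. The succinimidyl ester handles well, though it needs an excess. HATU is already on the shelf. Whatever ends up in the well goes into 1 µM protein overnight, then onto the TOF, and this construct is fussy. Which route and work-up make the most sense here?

I'd use the acid chloride, followed by an aqueous quench and evaporation. It is the most dependable route for your 80 anilines, and leaves little beyond the acid and a salt to upset the protein. It's only one reagent addition, so bypass the dispenser with a multichannel in the hood.

Assuming these are chloroacetamides or acrylamides, start with 50 mM amine in dry acetonitrile, 1.2 to 1.5 equivalents of acid chloride and 2 of DIPEA, plus extra base for amine salts. Add cold, then allow an hour at room temperature. Quench with water, evaporate and redissolve in DMSO. DMA helps with insoluble amines, but keep DMSO out of the reaction, since it reacts violently with acid chlorides.

If your amines are already in DMSO, or everything must go through the dispenser, split the library. The succinimidyl ester suits the aliphatic amines, but many anilines will stall, and leftover ester can acylate lysines overnight. Hydroxylamine quenches it but costs some proteins their MS signal, so first check that both TEAD and the warhead survive. If it depresses the signal, screen unquenched, provided an unquenched blank leaves mostly unmodified protein, then reject multiple labelling and confirm hits with purified compounds. For the anilines, try the acid with EDC. HATU is my last choice because it leaves more residue, including hexafluorophosphate, and unspent reagent can modify protein.

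Before committing, run a dozen amines, including your worst anilines, and check conversion by LC-MS. Incubate them overnight with TEAD alongside DMSO, an amine-free reaction blank, and a purified hit with and without that blank. Start at a nominal 10 to 20 µM and no more than 1% DMSO. You want the blank to preserve signal, add no mass and leave the hit's labelling unchanged. If it fails, dilute further or try 4 °C, then fall back on an ethyl acetate and bicarbonate extraction in the plate.

If you're targeting the palmitate pocket cysteine, check how much of your TEAD is already acylated, since that fraction won't label and can make good compounds look weak.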